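One gel band, about 100 nucleotides long, can hold two different reverse transcription products. In one, the enzyme has jumped to the intended second template. In the other, it has jumped to another copy of the first. Sorting by size merges them, so the intended reaction looks more efficient than it is.

**Exercise**

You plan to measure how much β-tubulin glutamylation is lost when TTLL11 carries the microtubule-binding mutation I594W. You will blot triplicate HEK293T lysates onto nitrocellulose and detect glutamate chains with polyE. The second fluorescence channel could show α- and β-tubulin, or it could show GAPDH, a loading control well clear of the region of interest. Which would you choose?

**Solution**

As with the copied templates, several products can carry the detected label, and those of similar size are easily assigned to the intended reaction. Here β-tubulin corresponds to the intended template. The competing target is an unidentified substrate that runs between α and β and stays glutamylated with I594W. GAPDH would correct for loading but leave you guessing which band is β, and picking the one just under α would hide the mutant's defect.

Choose the tubulin antibodies. The DNA products need sequencing to apportion them, but these proteins can be physically separated. Use a 10%, pH 9 tubulin-separating gel, starting at 150 V for 80 minutes and running longer if bands overlap. Place the β box from the β antibody's image, exclude the middle band, and normalise to total tubulin. Subtract the empty-vector value before comparing mutant with wild type.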